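Cysteine modification is used to learn whether altering one site on a transporter stops it binding. If the site faces into the cell, too little reagent may arrive, making the effect seem small. Researchers therefore increase detergent until entry no longer limits inhibition, while checking that binding survives. In general, access has to be demonstrated before a weak response means anything.

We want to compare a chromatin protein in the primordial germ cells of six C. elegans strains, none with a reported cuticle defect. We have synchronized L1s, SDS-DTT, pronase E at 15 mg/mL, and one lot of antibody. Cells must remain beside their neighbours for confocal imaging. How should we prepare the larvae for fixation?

Again a probe must cross a barrier, and whichever sample admits least will seem to hold least.

| Role | Transporter | Larva |
|---|---|---|
| Probe | Modifying reagent | Antibody |
| Barrier | Membrane | Body covering |
| Opener | Detergent | SDS-DTT and pronase |
| False reading | Weak effect | Lost protein |

The match has a limit. One detergent dose may serve a cell line, but one pronase time cannot be trusted across strains. Some are ready at 7 minutes, others at 15–30, and a few not even then. The cause is unknown, so genotype is no guide.

Give similar pellets of about 5 µL exactly two minutes in SDS-DTT, wash five times, and add 100 µL of pronase. Pass through a 25-gauge needle a few times each minute, and examine every tube every few minutes. When fragments and dust-like single cells increase, stop that tube with 900 µL of L-15 containing serum, then wash and fix.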